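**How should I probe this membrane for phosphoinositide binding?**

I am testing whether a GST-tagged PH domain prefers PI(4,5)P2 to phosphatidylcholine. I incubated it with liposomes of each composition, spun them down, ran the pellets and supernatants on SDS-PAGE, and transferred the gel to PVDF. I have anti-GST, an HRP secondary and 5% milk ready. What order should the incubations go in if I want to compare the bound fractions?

**Best answer:** Block first, as usual. That order is a concern when lipids are spotted on the membrane and a protein must find their small head groups, which the blocker may cover. Your lipid binding already happened in the tube, and after SDS-PAGE you have an ordinary western blot. Block in milk for an hour, then apply anti-GST and the secondary for an hour each, washing after both. Take an unsaturated image and calculate pellet signal divided by pellet plus supernatant signal, correcting for any difference in the proportions loaded.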